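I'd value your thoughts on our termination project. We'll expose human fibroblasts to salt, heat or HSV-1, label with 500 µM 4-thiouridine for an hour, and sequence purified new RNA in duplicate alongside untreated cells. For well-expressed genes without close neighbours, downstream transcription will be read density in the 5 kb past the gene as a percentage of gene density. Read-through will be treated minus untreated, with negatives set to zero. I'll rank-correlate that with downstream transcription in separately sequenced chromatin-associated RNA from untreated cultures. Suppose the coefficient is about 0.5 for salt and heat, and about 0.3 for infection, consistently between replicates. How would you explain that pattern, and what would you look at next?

If this misled me despite agreeing replicates, I'd first suspect the arithmetic, since both measures involve downstream transcription. But the chromatin RNA is sequenced separately, so they share no sampling error. The untreated signal is also subtracted, which would push the correlation negative if treated values were unrelated to baseline. Setting negatives to zero mostly creates ties. I can't see the calculation producing +0.5.

Replicates would also miss a shared locus effect, such as poor mappability or a misannotated gene end. A constant extra signal largely subtracts out, though, and mappability would have to vary severely across many 5 kb windows to dominate. That seems unlikely for well-expressed, isolated genes.

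I'd therefore read the pattern as biological: genes whose polymerases already travel further downstream are more prone to read-through under salt or heat. Infection follows that predisposition less closely, plausibly because HSV-1 disrupts 3′ processing broadly through ICP27, overriding baseline differences.

Next I'd plot infection read-through against baseline at matched gene coverage, to see whether saturation or host shutoff contributes to the weaker coefficient. I'd then compare poly(A) signal strength and downstream chromatin between susceptible and resistant genes, and test whether an ICP27-null virus gives a more stress-like pattern.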